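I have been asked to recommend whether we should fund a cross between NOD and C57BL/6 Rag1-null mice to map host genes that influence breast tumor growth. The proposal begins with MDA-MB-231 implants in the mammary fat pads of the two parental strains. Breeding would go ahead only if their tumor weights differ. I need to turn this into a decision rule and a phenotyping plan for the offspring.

My recommendation depends on that parental comparison, and as written it could cancel a worthwhile cross. At 2.5 million cells over four weeks, this line grows larger in NOD than in C57BL/6 in the flank, with no detectable gap in the fat pad. I can't assume the flank reveals everything either, since host integrin α11 loss shows its effect in the fat pad.

I'll budget for a pilot of both strains at both sites, in separate age-matched females. I'll use one cell preparation, matched implantation and analgesia, and the dose and duration intended for the offspring. Then I'll confirm placement, weigh the tumors and test the strain-by-site interaction.

If the strain ratios differ by site, I'll retain both sites, though that won't tell me why they differ. If there is a similar gap at each, with tight intervals, either will do for phenotyping. Wide intervals or no gap anywhere would give me no grounds for dropping one.

I'll rewrite the rule so that a convincing parental difference at either site qualifies the cross for funding.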